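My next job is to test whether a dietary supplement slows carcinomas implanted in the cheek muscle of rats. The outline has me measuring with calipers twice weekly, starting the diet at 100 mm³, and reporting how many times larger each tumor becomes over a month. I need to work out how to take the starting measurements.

Each reading will span skin and muscle along with any tumor. In irradiated mouse P029 cheeks followed by one unblinded measurer, 100 mm³ often means almost nothing on CT, and calipers register roughly 60% of CT change. I can't assume that rats do the same, so I'll check. A colleague, blind to implantation and earlier numbers, will measure shuffled implanted and vehicle-injected rats twice, reshuffling between rounds and scoring impalpable tumors as zero. I'll enroll by caliper only if the groups separate reproducibly, and calculate fold-change only from baselines supplied or verified by imaging.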